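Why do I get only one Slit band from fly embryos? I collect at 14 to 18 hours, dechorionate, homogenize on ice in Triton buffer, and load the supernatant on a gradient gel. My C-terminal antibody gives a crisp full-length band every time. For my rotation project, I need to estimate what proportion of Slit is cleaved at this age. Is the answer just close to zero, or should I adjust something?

Most people would add protease inhibitors and expose for longer. Neither recovers a fragment left behind during extraction, and until you test recovery, your single band cannot give a proportion.

Be aware that experience varies between labs, for reasons nobody has established. The C-terminal product can be easy to see at roughly 80 kDa without collagenase, or hardly ever seen until collagenase treatment yields it at roughly 40 kDa. Check both in your hands. A real 80 kDa fragment should nearly vanish in amontillado mutants. Get an N-terminal antibody as well, because its roughly 150 kDa fragment demonstrates cleavage regardless.

If you find neither C-terminal size, search the other fractions.

1. Put about 75 embryos in 500 µL of M3 insect medium and give them about six loose-pestle Dounce strokes, with no twisting. Calibrate by blotting the medium. Expect roughly four strokes to release no Slit, six to release full-length Slit, and seven to release tubulin too, suggesting broken cells.
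2. Pellet for five minutes at 4,000 × g and save the medium for your gel. If you concentrate it, use a cutoff far below 40 kDa.
3. Wash the cells with PBS and take them up in 20 µL. Digest with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Prepare a twin tube without enzyme.
4. Pellet for seven minutes at 4,000 × g, and run the liquid and lysed cells from each tube.
5. Include a hot SDS extract of your usual Triton pellet, plus collagenase-treated soluble full-length Slit to see whether the enzyme manufactures the fragment.

A band that depends on digesting the cells is compatible with matrix retention, although the evidence for that explanation is thin and qualitative, and degradation remains possible. Calculate fragment / (fragment + full-length) as the steady-state cleaved proportion only if both are recovered and detected comparably. Otherwise, report your bands and extraction conditions, and leave the proportion undetermined.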